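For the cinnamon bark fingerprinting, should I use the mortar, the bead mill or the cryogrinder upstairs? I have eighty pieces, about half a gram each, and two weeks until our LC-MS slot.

Use the bead mill, ideally with stainless steel jars. Eighty pieces should take about two days, and it gives a more consistent powder than a mortar, which is slow on fibrous bark and leaves it open to the air. The main risk is heat driving off cinnamaldehyde and other volatiles, and short, cold runs keep that small.

Snip each piece into 2 to 3 mm bits and grind all of it, since inner and outer bark differ. Start with a 10 to 25 mL jar and one 10 to 15 mm steel ball, at 25 to 30 Hz for two or three 30 second bursts. Chill the loaded, closed jars beforehand and between bursts, then let them reach room temperature before opening so the powder stays dry. Wash with water and then methanol between samples and dry fully, as the oil carries over.

Try three spare pieces first. If you get a fine, even powder, carry on with those settings. If it cakes or leaves long fibers, switch to the cryogrinder for all eighty, allowing three or four days. It is also the better choice if volatiles are central to your question. Keep the mortar, with liquid nitrogen, as a last resort.

If your mill only takes plastic tubes, grind dry and weigh the powder into clean tubes for extraction, since solvent draws contaminants from bead-scratched plastic. Some debris may travel with the powder, so check the extracts for polymer series.

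Grind in random order during the first week and store the powders in tightly capped glass at -20 °C or below. For extraction, 25 mg in 1 mL of 70 to 80% methanol, sonicated for 15 minutes in a cool bath and centrifuged, is a good start. Avoid mostly aqueous solvent, because cinnamon mucilage turns it to gel. Include process blanks and a pooled QC, and extract everything in one session shortly before your slot.

If you can get a test injection beforehand, try tenfold and hundredfold dilutions, since cinnamon extracts are concentrated enough to overload the detector.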